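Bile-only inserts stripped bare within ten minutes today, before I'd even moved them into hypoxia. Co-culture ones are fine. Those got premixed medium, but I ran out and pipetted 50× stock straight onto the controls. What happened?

The concentrated bile almost certainly stripped the cells. Bile salts are detergents, and a dense 50× stock sinks onto the monolayer before it mixes, dissolving membranes within minutes. Your premixed inserts never saw that local spike.

For the next run, I'd do the following:

1. Check the stock concentration and the volume you added, since an overdose would look the same. A final apical volume of 200 µL needs only 4 µL of stock.
2. Make one batch of 1× medium for every insert, with about 20% extra. Warm and mix it thoroughly, then divide it and add bacteria to one portion.
3. Replace the apical medium by pipetting gently down the insert wall.
4. Try the premix on one or two spare inserts without bacteria first, checking appearance and TEER at ten minutes, one hour and your usual endpoint.

If those spares are intact at one hour, you've fixed it. If they strip quickly, remake the stock and check its solvent and pH. A decline over hours in hypoxia may be real bile injury, which commensals can offset. Keep the dose if co-cultures stay as healthy as hypoxic inserts with neither bile nor bacteria. Otherwise, try half and quarter strength in both groups, watching for bacterial overgrowth as bile falls.

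Today's stripped inserts won't recover. The co-cultures can still provide pilot data, but repeat both groups together for the real comparison.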